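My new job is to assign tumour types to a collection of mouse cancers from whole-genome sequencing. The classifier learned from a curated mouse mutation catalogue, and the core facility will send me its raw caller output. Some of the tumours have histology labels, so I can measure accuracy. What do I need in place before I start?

Raw output includes failed calls that a curated catalogue leaves out. In human genomes, for one attention network and pipeline, removing a single context-specific artefact recovers roughly four-fifths of the resulting accuracy loss. Mice may differ, but I shouldn't assume that any collapse reflects diffuse noise.

With the model frozen, I'll score the labelled tumours raw, fully filtered, and raw minus the failed calls of the substitution class most inflated against the catalogue. If that deletion closes most of the gap, I'll block those calls permanently. My final assignments will use every filter.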